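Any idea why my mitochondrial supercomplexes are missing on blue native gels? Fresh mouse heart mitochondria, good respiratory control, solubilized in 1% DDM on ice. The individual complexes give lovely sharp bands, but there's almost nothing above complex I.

It's almost certainly the DDM. At 1%, it disrupts the lipid-dependent contacts that hold supercomplexes together while leaving individual complexes intact, which is exactly your pattern. Switch to digitonin.

The ratio of detergent to protein matters more than the percentage, so try 4, 6 and 8 g of digitonin per gram of protein. For 6 g/g, resuspend 50 µg of mitochondria in 20 µL of 1.5% digitonin in your usual sample buffer. Leave it on ice for 15 to 20 minutes without vortexing, then spin at about 20,000 g for 20 to 30 minutes at 4°C. Add Coomassie G-250 to the supernatant just before loading, at a quarter of the detergent mass.

Run these cold on a 3 to 12% gradient beside a DDM sample from the same preparation, changing to light blue cathode buffer a third of the way through. You should see much of complex I move from about 1 MDa into a ladder at roughly 1.5 MDa and above. An in-gel complex I activity stain with NADH and nitro blue tetrazolium confirms this quickly, and blots for complexes III and IV will identify the bands.

If the digitonin lanes are weak or smeared, with material stuck in the wells, increase the ratio and clear the extract more thoroughly. If they're sharp but still mostly free complex I, lower it. Should you need to stay with DDM, titrating down to around 0.5 to 1 g/g can preserve some supercomplexes, though less reliably.

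Digitonin varies between lots, so buy a high-purity grade and keep to one lot. Dissolve a 5% stock at 95°C, cool it before use, and reheat it if it precipitates.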